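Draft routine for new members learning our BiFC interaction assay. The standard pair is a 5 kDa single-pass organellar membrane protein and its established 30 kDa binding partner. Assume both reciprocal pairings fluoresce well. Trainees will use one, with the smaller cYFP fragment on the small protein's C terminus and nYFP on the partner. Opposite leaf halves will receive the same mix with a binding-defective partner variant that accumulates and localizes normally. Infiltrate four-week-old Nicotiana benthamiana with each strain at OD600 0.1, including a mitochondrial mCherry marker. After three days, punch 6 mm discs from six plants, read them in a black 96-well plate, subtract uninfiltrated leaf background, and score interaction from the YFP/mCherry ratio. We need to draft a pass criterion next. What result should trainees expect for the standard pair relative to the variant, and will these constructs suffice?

With a protein of only 5 kDa, we should first wonder about the tag, since even cYFP is bigger than the protein carrying it. It could disrupt targeting, destabilize the protein or end up across the membrane from nYFP. However, both reciprocal pairings fluoresce well, so the fusions are made and their fragments can meet. With an established interaction, that gives us little reason to redesign them or make trainees run both orientations.

Could the fluorescence just be self-assembly? YFP fragments associate on their own, essentially irreversibly, and three days together at a membrane gives them the opportunity. We should therefore allow for some signal from the variant. But it accumulates and localizes normally, so it has the same opportunity for chance encounters and measures exactly the background we care about. Heavy overexpression could narrow the gap, although OD600 0.1 is a modest inoculum and nothing here suggests saturation.

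Next we can ask whether the readout could hide a difference. Opposite leaf halves control for plant and leaf age, mCherry corrects for overall transformation, and uninfiltrated tissue accounts for autofluorescence. The marker need not share the pair's compartment, because we are reading whole discs. A dim pair might be lost in a plate reader, but ours is bright.

We can therefore be fairly confident that the standard pair will give a clearly higher YFP/mCherry ratio than the variant, with the variant probably above uninfiltrated leaf, and that these constructs will suffice. The exact fold difference cannot be predicted from the design. We should draft the pass criterion around the six paired comparisons, requiring mCherry above background in both halves and a standard to variant ratio whose 95% confidence interval across plants lies above one.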